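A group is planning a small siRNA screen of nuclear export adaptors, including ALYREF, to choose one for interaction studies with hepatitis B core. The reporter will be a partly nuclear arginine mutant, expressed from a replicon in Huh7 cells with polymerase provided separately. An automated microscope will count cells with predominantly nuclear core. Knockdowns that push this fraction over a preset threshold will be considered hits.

Use less than one part polymerase plasmid to five parts replicon by mass at the outset, and screen a duplicate plate that gets empty vector instead.

To see why, imagine that each cell has a nuclear-to-cytoplasmic signal ratio, R. The microscope counts the cell when R exceeds a cutoff, c, so the well's score is the fraction with R > c. Blocking core export should raise R. Excess polymerase plasmid, going by reports from Huh7 cells, pushes nuclear accumulation the other way. Cells that a knockdown would have carried over the cutoff may then stay beneath it, and a real hit could be discarded. Maximizing replication invites this loss. A small dose limits the risk, and the duplicate plate reveals what remains.

The threshold also needs a measured reference, since even wild-type cells can exceed c, especially early or with sparse expression. Include wild type at identical dose and timing with the same antibody, and check by blot that the reporter expresses comparably.

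Set each plate's threshold from its own nontargeting wells, and retest at a lower polymerase dose any adaptor that scores only on the duplicate.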